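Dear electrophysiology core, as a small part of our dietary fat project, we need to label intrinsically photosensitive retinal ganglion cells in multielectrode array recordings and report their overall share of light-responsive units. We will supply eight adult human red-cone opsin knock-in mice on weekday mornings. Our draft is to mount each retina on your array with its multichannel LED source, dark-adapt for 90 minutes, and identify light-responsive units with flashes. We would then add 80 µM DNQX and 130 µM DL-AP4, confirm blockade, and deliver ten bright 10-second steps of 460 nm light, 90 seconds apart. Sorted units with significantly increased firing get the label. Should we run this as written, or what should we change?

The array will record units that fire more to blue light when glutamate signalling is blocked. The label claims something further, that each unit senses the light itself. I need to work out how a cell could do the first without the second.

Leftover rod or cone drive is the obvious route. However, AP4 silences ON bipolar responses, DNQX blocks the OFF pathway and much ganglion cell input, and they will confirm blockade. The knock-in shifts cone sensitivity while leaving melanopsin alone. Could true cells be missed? What if a cell's melanopsin current can strengthen synaptically driven firing but cannot start spikes alone? It would fall silent in the drugs, however many steps were delivered. Melanopsin levels vary widely among subtypes, so I need a test with synapses working. The shifted cone pigment and multichannel source allow two spectra that match for cones but differ for melanopsin. If both saturate rods, a slowly emerging difference points to melanopsin.

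Reasoning takes me no further. It took actual recordings to learn that blockade may catch only around a third of candidates, and that the two tests tend to pick different cells. Neither should therefore have to confirm the other. Laboratories do not all agree on this.

I would add a drug-free stage first, interleaving ten-second, cone-matched, rod-saturating steps of high and low melanopsin excitation. A unit passes if the high spectrum raises late firing without a similar onset difference. Label units passing either this or the blockade test as putatively photosensitive. Undercounting is a risk whose local size is uncertain, so compare the two lists in the first retinas.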